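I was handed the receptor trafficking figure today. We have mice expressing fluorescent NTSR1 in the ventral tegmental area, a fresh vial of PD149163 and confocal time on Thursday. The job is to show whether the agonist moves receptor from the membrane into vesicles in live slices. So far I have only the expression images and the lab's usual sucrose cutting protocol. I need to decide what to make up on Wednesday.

My readout is a rise from baseline, so what happens before baseline? The blade probably frees endogenous peptide. With our usual recovery, receptors could already be inside when I start, making a real effect look small.

I therefore need them blocked while they wait. I'll add 1 μM SR48692 for the half hour at 33 °C and, above all, the whole hold at room temperature.

Will that spoil the stimulation? It shouldn't, because binding is reversible and 10 μM PD149163 still works with some carryover. Each slice will enter warm, drug-free ACSF just before its first stack. Then I'll add agonist and count puncta at 15, 30, 45 and 60 minutes against its own starting value. Crisp membranes with a late response will mean I should wash longer.

I also want untreated and always-blocked slices, which should show no rise. Since the case for pretreatment is only qualitative, I'll try agonist on normally recovered slices as well. I won't claim potency or onset kinetics, because residual blocker could shift both.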